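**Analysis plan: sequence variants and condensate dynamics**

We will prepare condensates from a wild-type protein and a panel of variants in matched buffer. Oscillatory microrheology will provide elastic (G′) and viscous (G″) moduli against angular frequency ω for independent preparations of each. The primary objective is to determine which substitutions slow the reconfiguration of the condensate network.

The conventional endpoint, the inverse G′/G″ crossover frequency, can follow fast conformational motion once that mode's viscosity exceeds roughly a quarter of the slow mode's. It could understate reconfiguration times severalfold or more and misorder variants.

We will therefore jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with two nonnegative viscosities ηᵢ and times τᵢ, retaining one mode where sufficient. Our endpoint will be the longer time, provided its reciprocal lies within the measured frequencies. Differences within bootstrap uncertainty will remain unresolved.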